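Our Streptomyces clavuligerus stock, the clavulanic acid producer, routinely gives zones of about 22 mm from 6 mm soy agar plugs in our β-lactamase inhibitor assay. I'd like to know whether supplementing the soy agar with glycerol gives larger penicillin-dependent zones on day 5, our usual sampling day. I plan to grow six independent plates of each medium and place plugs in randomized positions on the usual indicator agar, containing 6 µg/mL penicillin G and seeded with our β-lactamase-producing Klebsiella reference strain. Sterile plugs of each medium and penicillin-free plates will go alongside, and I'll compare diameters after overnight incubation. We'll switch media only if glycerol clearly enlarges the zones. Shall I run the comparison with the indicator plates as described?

The comparison depends on how much inhibitor is in the plug on day 5 and what happens as it diffuses out. Glycerol could alter growth, pH or the timing of production, and clavulanic acid also decays in the medium. These effects could change the amount present, but they are part of the outcome of interest, since the decision concerns your usual sampling day.

Other substances leave the plug too. S. clavuligerus can make antibiotics such as cephamycin C, which could produce a zone without inhibiting β-lactamase. The penicillin-free plates will reveal that activity, and the sterile plugs will reveal inhibition by either medium itself.

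Residual glycerol could more subtly alter Klebsiella growth or local pH, shifting a zone edge without producing a zone of its own. However, that edge lies about 11 mm from the center of a plug of radius 3 mm. At similar agar depths, even uniform spreading within the zone dilutes the glycerol about thirteenfold, and the concentration at the edge should reach only a few percent of what the culture left unconsumed. That is unlikely to mimic a clear enlargement.

At the readout, the penicillin must permit a lawn while stopping cells whose β-lactamase is inhibited. Your routine 22 mm zones show that this agar and strain give a readable response, with room for it to increase. A fixed penicillin concentration does not cap the diameter, because more inhibitor pushes the effective threshold farther out. Diameter grows only slowly with inhibitor amount, so a small gain could be missed, but you intend to switch only for a clear one. Six independent plates per medium and randomized positions suit that decision.

The design answers the question you are asking. Run the comparison with the indicator plates as described.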